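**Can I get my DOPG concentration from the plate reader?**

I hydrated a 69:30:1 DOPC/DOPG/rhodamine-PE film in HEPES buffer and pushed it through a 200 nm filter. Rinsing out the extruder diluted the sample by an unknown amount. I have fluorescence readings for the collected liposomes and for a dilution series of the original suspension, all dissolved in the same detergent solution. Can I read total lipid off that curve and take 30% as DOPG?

Fluorescence tracks DOPG as long as the ratio of dye to DOPG is the same in the sample and standards. That ratio changes when vesicles are fused in fluorinated-oil droplets and released, which leaves the dye underreporting DOPG about threefold. Yours were only hydrated, extruded and diluted, so the lipid proportions should be preserved.

Go ahead as you propose. Subtract the blank, read total lipid from the linear part of the curve, account for any dilution made for the assay, and multiply by 0.30. You need no retention correction.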